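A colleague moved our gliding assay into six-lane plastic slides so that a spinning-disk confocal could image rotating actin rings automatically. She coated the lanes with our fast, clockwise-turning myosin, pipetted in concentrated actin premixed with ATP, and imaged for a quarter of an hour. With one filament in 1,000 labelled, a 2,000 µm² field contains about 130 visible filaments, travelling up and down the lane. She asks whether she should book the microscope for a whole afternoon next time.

She should change the loading before extending the booking. Surface density is the labelled count divided by the area and the labelled fraction, so hers is 130/(2,000 × 0.001), or 65 filaments/µm². Rings need collisions, but they also need filaments to bend away from the streams laid down by pipetting. Crowding seems to hold those streams together. A longer session might yield scattered late rings, with none in her chosen fields.

I would repeat the run as follows.

1. Use a sparse lane to increase the myosin coating until single tracks curve no more tightly. For curvature κ in degrees/µm, 115/κ gives a rough lower estimate of ring diameter in µm.

2. Bring the actin down to about 15 filaments/µm², near where collective movement begins. This is the most important change. Start with roughly 2.4 µM unlabelled filamentous actin plus tracer, and adjust until her field holds about 30 labelled filaments.

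3. Let the actin attach without ATP, rinse away whatever is unbound, and only then supply ATP. Her dense, unwashed premix favours two-way streams. Slow pipetting might help too, though that is untested. Leave out methylcellulose, which destabilises rings at 0.5% or more.

4. Image at low laser power for 15–20 minutes from ATP addition. Count rings after minute ten, since some early ones fall apart.

5. Accept rings that hold their position and turn clockwise, allowing for around a tenth of their filaments going the other way. Lasting streams call for less actin and a check of the rinse, whereas filaments circling on their own call for more actin.

The target comes mostly from one motor, and the lowest workable density is unknown. She can use her spare lanes to try loadings on either side of it, and should do so again if she changes the motor, filament length or additives.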